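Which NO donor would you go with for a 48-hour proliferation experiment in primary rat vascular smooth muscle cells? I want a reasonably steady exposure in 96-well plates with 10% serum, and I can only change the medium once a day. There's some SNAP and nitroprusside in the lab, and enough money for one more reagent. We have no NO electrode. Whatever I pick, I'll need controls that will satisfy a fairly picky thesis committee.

I'd buy DETA NONOate (DETA/NO). Its half-life is about 20 hours at 37 °C and pH 7.4, so daily replacement keeps the release rate within roughly a twofold range. SNAP lasts only hours, depending on trace metals and thiols, and nitroprusside brings cyanide and iron with it.

Start with 10, 30, 100, 300 and 500 µM, expecting inhibition towards the upper half of that range. Make a 50 mM stock in cold 10 mM NaOH each day and check it at 252 nm, diluted in the same alkali (extinction coefficient about 7,640 per M per cm). Add it to warm medium just before dosing at 0 and 24 hours.

Seed about 3,000 to 5,000 cells per well, synchronise in low serum for 24 to 48 hours, then add the donor with 10% serum. Count nuclei and confirm with EdU, since NO affects metabolism and can distort MTT results.

For the committee, I'd include these controls:

- Matched NaOH vehicle and low-serum wells define your growth window.
- Spent donor tests the amine backbone and nitrite. Prepare it ahead by leaving it in serum-free medium at 37 °C for a week or more, alongside donor-free medium, and confirm decay in a parallel buffer sample at 252 nm.
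- An LDH or dye exclusion assay separates growth arrest from death.
- A Griess assay on the medium documents cumulative release, though not the free NO concentration.
- If you can borrow some, oxyhaemoglobin or carboxy-PTIO tests NO dependence, and 10 µM ODQ tests guanylyl cyclase involvement. Run each alone too.

The spent control matters especially because amine oxidase in bovine serum can turn polyamines into toxic products. If it inhibits growth, lower the dose or try heat-inactivated horse serum. Your SNAP is useful as a chemically unrelated confirmation.

Keep vehicle wells on a separate plate or well away from high doses, because NO can travel between wells, and fill the outer wells with PBS.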